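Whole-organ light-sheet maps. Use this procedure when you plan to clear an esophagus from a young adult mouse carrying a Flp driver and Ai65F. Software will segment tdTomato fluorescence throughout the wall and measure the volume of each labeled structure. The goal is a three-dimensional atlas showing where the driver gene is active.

Red voxels come from Flp activity, autofluorescence and vessels that make tdTomato without Flp. That vascular signal appears consistently in images, although it hasn't been counted.

1. Scan copy-matched reporter-only and wild-type organs with identical settings, because segmentation cannot distinguish these sources.
2. Assign to the driver only structures unlabeled in controls, since shared signal is probably background.
3. Check transcripts in bright and dark cells, because coverage can vary by tissue, as it does with TRPA1-FlpO.
4. Exclude vessels labeled in both reporter groups unless transcripts confirm expression, since fluorescence cannot settle it.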